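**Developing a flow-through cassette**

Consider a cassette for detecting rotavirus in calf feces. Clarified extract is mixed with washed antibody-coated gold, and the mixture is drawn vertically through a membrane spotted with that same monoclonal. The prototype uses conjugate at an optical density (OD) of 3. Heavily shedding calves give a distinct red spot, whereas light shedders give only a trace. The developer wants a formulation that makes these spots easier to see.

Adding detector may make the spots paler. During premixing, it can apparently cover the epitopes needed for capture, even with washed gold and a virus bearing many copies. Antibody per particle and total conjugate both matter, so vary them together.

Coat gold at 0.5, 1, 1.5 and 2 times the minimum loading that prevents salt-induced aggregation. Test each at OD 0.5, 1, 2, 4, 6 and 8, at constant volume, on duplicate weak positives and blanks. Keep the darkest stable combination with clean blanks.

Laboratory experience is mixed, so check both directions: some assays peak near OD 0.5, while others improve until background intervenes at OD 4–6.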